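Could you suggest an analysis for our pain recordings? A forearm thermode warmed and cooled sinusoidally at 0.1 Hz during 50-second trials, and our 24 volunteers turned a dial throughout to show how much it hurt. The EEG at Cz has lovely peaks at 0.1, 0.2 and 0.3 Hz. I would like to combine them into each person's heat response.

Use 0.1 Hz alone. Continuous rating can add the higher peaks while barely affecting the fundamental, so combining them could count dial turning as heat processing.

First remove any brief, repeating evoked responses, which can imitate a slow oscillation. Then take trial-averaged log power at 0.1 Hz and subtract the mean at 0.08 and 0.12 Hz.

Record the same heat without the dial, too. Include a harmonic only if it survives, and estimate it from those runs. Until then, list harmonics separately as possibly task-related and, since the evidence is limited, call even the fundamental provisional.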